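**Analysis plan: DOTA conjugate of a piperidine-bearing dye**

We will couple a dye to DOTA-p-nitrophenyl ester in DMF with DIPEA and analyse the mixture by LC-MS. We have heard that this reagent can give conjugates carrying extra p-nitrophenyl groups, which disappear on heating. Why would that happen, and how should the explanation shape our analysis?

How the adducts form is unknown. The groups are presumably attached as esters, and heat may hasten hydrolysis by base and trace water, likely restoring product. Clearance is established for sulfonated biaryl PD-L1 ligands, without a demonstrated advantage over immediate purification, so our dye needs checking.

After amine consumption, we will track neutral masses of amine + 386.18 + 121.02n, for n = 0–3. If adducts appear, we will compare aliquots held for 3 hours at 70 °C and room temperature, with internal standards. Adduct loss alone could reflect other reactions, so we will heat the batch before HPLC only if warming produces more conjugate.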